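Anyone growing bacteria would assume that fresh medium means a fresh start. I read, though, that a doubling or two later, untreated cells possibly still contain stable proteins from the overnight culture. A treatment can then raise an mRNA while seeming to leave its protein unchanged.

Rat fat tells a similar story. Collected at lights-on, it appears to ignore a hormone that it responds to when collected six hours later, probably for want of a signalling protein. In neither case would repeating the assay more carefully help, because the difference arrives with the material.

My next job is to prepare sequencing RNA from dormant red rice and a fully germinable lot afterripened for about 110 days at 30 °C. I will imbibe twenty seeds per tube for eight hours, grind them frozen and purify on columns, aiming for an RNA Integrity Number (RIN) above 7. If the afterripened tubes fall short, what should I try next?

My instinct would be another kit, but these lots also differ before I touch them. The 110 days are my overnight culture or hour of collection. I could use up the seed trying to extract intact RNA that isn't there. Nor can I borrow the remedies: ungerminated seeds aren't diluting their contents by growth, and I need the storage difference.

For this material, I should expect RIN 6–7 against a dormant 8–9, probably partly from storage damage. Even eight days of cold imbibition leaves the gap. So I'll extract both lots in one session, and troubleshoot only for poor dormant controls, erratic replicates or values well under 6. Otherwise I'll log a treatment effect confounded with dormancy, having agreed beforehand with the facility on one library method that accepts RINs near 6.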